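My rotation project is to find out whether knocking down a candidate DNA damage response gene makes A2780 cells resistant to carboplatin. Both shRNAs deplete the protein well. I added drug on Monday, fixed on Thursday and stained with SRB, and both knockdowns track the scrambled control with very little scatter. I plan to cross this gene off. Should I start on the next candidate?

Crossing it off now could discard a gene with a large effect. By Thursday, cells fatally injured by carboplatin may still be attached and staining, making sensitive and resistant cultures look alike. Low scatter cannot exclude that, nor could a shift with another drug.

Dose paired plates and fix one at 72 hours and the other at 120, in three independent experiments. Seed sparsely enough for continued untreated growth, include lower concentrations, and compare knockdown-to-control IC50 ratios. A late gap is not guaranteed. If none appears, record no detectable effect at either duration.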